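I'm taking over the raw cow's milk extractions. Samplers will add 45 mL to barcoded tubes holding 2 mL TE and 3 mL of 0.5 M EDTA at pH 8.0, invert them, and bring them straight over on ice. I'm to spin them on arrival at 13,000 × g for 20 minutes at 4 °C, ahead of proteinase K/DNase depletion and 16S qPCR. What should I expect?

Going directly to the centrifuge makes me pause, because suspended protein can pack down with cells and resist later cleanup. Untreated milk gives a casein clot, probably troublesome for proteinase K, and treating that clot with EDTA yields three- to fourfold less signal than adding EDTA first.

But that requires the milk to reach the rotor untreated. Three millilitres of 0.5 M in fifty is 30 mM, so these samples will already have the right dose mixed in.

I expect unclotted pellets, and roughly a tenfold drop in total DNA with depletion. I'll load the tubes as they come and follow the sheet as written.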